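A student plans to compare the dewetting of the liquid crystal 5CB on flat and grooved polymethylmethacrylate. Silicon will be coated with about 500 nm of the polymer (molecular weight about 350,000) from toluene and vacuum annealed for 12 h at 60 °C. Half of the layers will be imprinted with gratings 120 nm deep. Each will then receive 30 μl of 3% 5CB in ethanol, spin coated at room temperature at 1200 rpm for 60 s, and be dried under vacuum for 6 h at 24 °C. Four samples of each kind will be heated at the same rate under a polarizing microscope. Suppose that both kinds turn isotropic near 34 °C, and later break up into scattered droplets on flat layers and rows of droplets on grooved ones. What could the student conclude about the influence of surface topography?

It helps to follow a 5CB molecule through the run. It lands in ethanol, which can swell this polymer, but the liquid evaporates within seconds, too briefly to do much to such long, glassy chains at room temperature. It then spends six hours as a barely volatile nematic on a layer that may retain some toluene, since 60 °C is below the polymer's glass transition. If much solvent or polymer had joined it, its clearing point would fall or broaden noticeably. A transition near 34 °C says that it is still essentially pure 5CB.

On further heating, it loses orientational order and later flows into droplets. Could it soften the polymer and erase the grooves first? Some surface uptake is possible, but it would need to flatten most of a 120 nm relief to spoil the comparison. Droplets forming rows show that the pattern was still steering the liquid at breakup.

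Your student can conclude that topography organizes dewetting, turning scattered droplets into rows along the grating, while leaving the nematic-to-isotropic temperature unchanged within the measurement's resolution. Clearing and breakup are separate events on both surfaces. Whether the grooves also change the breakup temperature or speed would need those quantities to be recorded and compared.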